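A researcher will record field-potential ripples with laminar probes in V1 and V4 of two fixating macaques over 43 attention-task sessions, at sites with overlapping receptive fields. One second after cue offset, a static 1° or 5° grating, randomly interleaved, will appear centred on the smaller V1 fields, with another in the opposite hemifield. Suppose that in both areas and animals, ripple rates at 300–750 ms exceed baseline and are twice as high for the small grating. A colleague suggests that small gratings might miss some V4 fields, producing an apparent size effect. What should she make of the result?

I'll check the direction of the colleague's effect first. A small grating that missed a V4 field would drive it less, pulling ripple rates towards baseline, yet small gratings give twice the rate. Missing could help only if direct stimulation suppressed ripples, but both sizes raise them. V1, where the gratings are centred, also shows the effect.

What else does each step do? Probe insertion disturbs tissue, and the reference can contribute shared signal, but both are common to the interleaved sizes. The cue ended at least 1.3 seconds before the window, the opposite grating lies far from these fields, and a static stimulus's onset transient has largely passed by 300 ms.

Filtering and thresholding can turn spike bursts or gamma into apparent ripples. Large gratings usually strengthen gamma, though, so its leakage would favour them. Spiking could favour small ones, so I'd confirm discrete oscillations with a spectral peak, but that bears on the events' origin more than their size dependence.

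I would accept that small gratings evoke more ripples in both areas, consistent with surround suppression. Misalignment would more likely understate the V4 difference than create it, which she can show by reanalysing only well-covered V4 sites.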